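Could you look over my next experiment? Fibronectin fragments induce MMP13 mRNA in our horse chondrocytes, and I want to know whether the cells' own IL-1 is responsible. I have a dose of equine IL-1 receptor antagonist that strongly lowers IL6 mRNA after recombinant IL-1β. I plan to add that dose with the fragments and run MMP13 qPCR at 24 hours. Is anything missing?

Choose the dose using MMP13 itself. If it saturates at less IL-1 than IL6 does, leftover signaling could keep it fully induced while IL6 falls tenfold.

First dilute IL-1β until MMP13 at 24 hours returns to baseline. Pick a challenge that fully induces MMP13 and covers plausible endogenous exposure, then find a nontoxic antagonist dose that nearly abolishes that induction. Run vehicle, fragments and IL-1β, each with and without this dose. An unchanged fragment response supports receptor independence only if IL-1β-induced MMP13 is blocked alongside it. Otherwise, report that a contribution cannot be excluded.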